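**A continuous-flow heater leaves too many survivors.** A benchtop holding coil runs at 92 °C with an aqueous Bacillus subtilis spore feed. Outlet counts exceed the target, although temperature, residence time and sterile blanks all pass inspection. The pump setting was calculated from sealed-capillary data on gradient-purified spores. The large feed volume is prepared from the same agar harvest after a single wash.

**Likely cause.** The feed is probably more heat resistant than the capillary sample. Minimally washed spores die more slowly in hot liquid than purified ones, especially after growth on agar. Checking core water, calcium dipicolinate or germination can miss this entirely.

**Remedy.**

1. Repeat the capillary measurements at 92 °C with the actual feed, at its working concentration and in its usual liquid.
2. Graph log survival against exposure and locate the target reduction directly. Do not extend an early slope through a curve that bends.
3. Repeat with another harvest and take the longer time, adding a margin for batch differences.
4. Adjust the flow so that the fastest-moving liquid receives that exposure after reaching temperature.
5. Confirm at the outlet under the coolest operating conditions, with enough feed spores to resolve the required kill.

**Prevention.** Specify the feed's washing procedure and remeasure after any change. Avoid a fixed correction, since the evidence is limited and mainly concerns dense suspensions. Running both stocks in capillaries at equal counts will check the explanation locally.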